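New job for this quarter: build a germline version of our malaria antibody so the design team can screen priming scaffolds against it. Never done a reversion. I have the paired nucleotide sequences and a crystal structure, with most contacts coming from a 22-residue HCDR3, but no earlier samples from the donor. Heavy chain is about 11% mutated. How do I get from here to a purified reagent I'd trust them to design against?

Revert the templated regions, but make a small panel, because the original HCDR3 junctions can't be recovered confidently and vaccinees make their own.

1. Assign both chains with IgBLAST or IMGT/V-QUEST, genotyping the donor if possible.
2. Revert V, J and confidently aligned D positions.
3. Search unexposed donors' repertoires for your D-J junction, keeping its spacing, with the ambiguous position as a wildcard. Take the commonest residue across donors and clonotypes, even if neither mature nor D-encoded. Mature residues can flatter weak scaffolds.
4. Map the remaining junction residues onto your structure. Design five to ten variants covering uncertain contacts, sparse or tied counts and alternative D assignments, ideally adding similar HCDR3s from naive repertoires.
5. Express them as IgG in 30 mL Expi293 cultures alongside the mature antibody, then purify by protein A and size exclusion.
6. Check intact mass, melting temperature and polyreactivity, and measure affinity with Fabs.

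Losing native antigen binding is common. Tell the designers which residues remain mature, and have them favor scaffolds that bind several variants.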